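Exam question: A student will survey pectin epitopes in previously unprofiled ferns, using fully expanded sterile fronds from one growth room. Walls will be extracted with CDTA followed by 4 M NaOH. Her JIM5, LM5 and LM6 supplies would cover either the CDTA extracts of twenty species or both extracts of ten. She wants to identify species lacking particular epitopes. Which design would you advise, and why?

Model answer: Developmental stage is an unlikely confounder, because all the fronds are fully expanded. The real difficulty lies in claiming absence after inspecting only part of a sample. Where extractability differs between organisms, a blank may mean either that the target is missing or that it hasn't yet dissolved. In the twenty-species design, any fern whose pectin resists CDTA would be wrongly scored as lacking it.

She should examine both extracts of ten. Spikemosses show that pectin epitopes, including homogalacturonan, can appear predominantly in NaOH, although whether these ferns do likewise remains to be tested. Expected de-esterification is no reason to exempt JIM5, which still detects spikemoss homogalacturonan after 4 M NaOH. She should apply all three antibodies to both extracts at equal starting wall mass, adding LM19 for unesterified homogalacturonan. Any apparent absence should be followed up by immunolabeling sections and measuring sugars in the starting walls, extracts and residue.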